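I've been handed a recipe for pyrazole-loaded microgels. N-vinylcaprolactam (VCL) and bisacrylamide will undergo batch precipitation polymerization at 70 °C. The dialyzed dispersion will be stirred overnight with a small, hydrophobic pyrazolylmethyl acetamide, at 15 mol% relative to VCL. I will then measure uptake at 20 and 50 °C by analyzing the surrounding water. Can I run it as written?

A hydrophobic ingredient alongside a sluggish monomer makes me ask which will build the particles. A faster competitor can form them alone. Short-spacer pyrazole methacrylamides can do so at this very loading, giving uniform, unresponsive spheres with almost no VCL, probably because their chains are too hydrophobic for it to join.

That requires a second monomer to be making chains while VCL is trying to polymerize. My acetamide has no polymerizable group, and it meets the microgels only after they are finished and purified. By then VCL is covalently bound into the network, and an absorbed guest cannot displace it.

The ordinary batch method is right. I'll polymerize VCL with its crosslinker, dialyze, load overnight and measure uptake at both temperatures as planned.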